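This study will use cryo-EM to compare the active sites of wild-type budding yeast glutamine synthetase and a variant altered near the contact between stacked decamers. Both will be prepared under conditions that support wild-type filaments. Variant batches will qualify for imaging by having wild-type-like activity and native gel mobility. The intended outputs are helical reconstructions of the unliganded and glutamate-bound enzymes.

Processing will be assigned after pilot cryo-EM imaging of both proteins, with and without glutamate, at matched concentration, buffer and collection settings. Batch qualification is insufficient: human cystathionine beta-synthase P422L can satisfy such criteria while lacking filaments on unliganded grids, and we allow for the possibility of a yeast counterpart.

Where filaments are confined to wild type, tracing would miss the variant's particles. We will provisionally blob-pick free decamers, using a box 1.5–2 times their greatest dimension, an additional larger pick for decamer pairs and no helical symmetry. Only conditions with visible filaments will enter helical processing.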